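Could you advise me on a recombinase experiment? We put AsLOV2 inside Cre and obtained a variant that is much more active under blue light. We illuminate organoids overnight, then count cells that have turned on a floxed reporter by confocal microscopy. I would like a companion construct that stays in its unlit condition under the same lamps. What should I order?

Recombined cells accumulate all night, so weak signaling can become conspicuous. Order Q513L (full-length phototropin numbering), which disrupts the relay from flavin to Jα helix. The standard C450V prevents adduct formation yet may leave a strong switch responding tenfold or more.

Expose the mutant, parent and insert-free Cre to your actual light schedule and to darkness. Subtract the positive fraction in Cre-free organoids. Accept Q513L if its light and dark values agree and resemble the unlit parent's, and confirm that it is expressed. Experience across labs is mixed, making this check essential.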